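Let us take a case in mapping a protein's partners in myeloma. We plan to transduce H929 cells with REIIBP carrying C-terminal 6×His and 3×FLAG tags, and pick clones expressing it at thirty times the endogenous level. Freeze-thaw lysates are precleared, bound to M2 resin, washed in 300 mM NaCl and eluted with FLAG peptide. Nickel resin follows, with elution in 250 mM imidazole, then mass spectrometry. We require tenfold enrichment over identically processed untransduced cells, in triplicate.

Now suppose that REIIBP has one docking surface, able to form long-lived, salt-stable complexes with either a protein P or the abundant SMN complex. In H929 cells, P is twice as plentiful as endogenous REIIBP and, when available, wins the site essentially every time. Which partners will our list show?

Take endogenous REIIBP as one unit, so that P amounts to two units. In an unmodified cell there is enough P to fill every docking site, and native REIIBP is essentially all bound to P.

The clones add about thirty units of tagged protein. P still wins whenever available, but it runs out after filling two of roughly thirty-one sites. Only about 6% of the tagged bait therefore carries P. The other 94% or so is free to bind the abundant SMN complex, giving up to about fourteen times as much SMN-bound as P-bound bait.

Both complexes are long-lived and salt-stable, so both survive lysis, the 300 mM wash, FLAG elution and the nickel step. Nearly all the cell's P travels with tagged bait, so it should remain detectable.

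SMN components can also stick to M2 resin, but that background is reduced by the second purification and represented in the untransduced control. Binding through excess bait is different: the control has no tagged REIIBP, so SMN recovered this way passes the tenfold filter reproducibly.

The list will therefore show both, with the SMN complex and its Gemins dominant and P a minor hit, although native REIIBP binds almost exclusively P. The SMN association would be real binding created by overexpression. To identify the native partner, tag the endogenous locus or choose clones expressing well below the endogenous level, so that total REIIBP stays below the supply of P. P should then dominate and SMN largely disappear.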